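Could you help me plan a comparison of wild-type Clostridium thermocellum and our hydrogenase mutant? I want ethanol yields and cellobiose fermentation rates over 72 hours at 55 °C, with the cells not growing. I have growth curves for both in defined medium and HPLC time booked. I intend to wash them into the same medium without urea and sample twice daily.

Such data come from cells that keep fermenting after growth stops. Without urea, expect a stall near 24 hours with half the cellobiose left, possibly because glycolytic enzymes need ammonium. Keep urea and limit sulfur: omit sodium sulfate and cut cysteine tenfold to 0.01 g/L. Start timing when OD plateaus, after about one doubling. Base yields and rates on fermented cellobiose, meaning moles consumed minus half the moles of glucose released. Report rates by interval, since they fall quickly at 55 °C. Evidence is limited, so confirm that both strains stay active.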